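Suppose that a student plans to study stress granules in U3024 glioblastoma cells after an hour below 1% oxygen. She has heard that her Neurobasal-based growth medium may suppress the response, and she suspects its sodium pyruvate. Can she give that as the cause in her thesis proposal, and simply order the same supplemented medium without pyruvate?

She can call pyruvate the likely cause, but no more. Below 1% oxygen, U3024 cells form granules within an hour in pyruvate-free DMEM, whereas Neurobasal may block them. However, that change of medium also withdraws antioxidants and growth factors, so omitting pyruvate alone might not be enough.

She should use the full switch, which works whatever the mechanism. That means moving the cells into serum-free, high-glucose DMEM with glutamine and no pyruvate an hour beforehand, treating normoxic controls identically, and fixing immediately after hypoxia, since granules can vanish within 15–30 minutes.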